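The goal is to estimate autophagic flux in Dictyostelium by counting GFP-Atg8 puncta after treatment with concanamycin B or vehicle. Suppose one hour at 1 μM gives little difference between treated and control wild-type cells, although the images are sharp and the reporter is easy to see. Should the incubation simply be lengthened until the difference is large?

One hour does not clearly block flux. Two hours does, but also mildly changes puncta in the atg1 knockout, which cannot form autophagosomes. Signal size in wild type is therefore an insufficient guide.

Pilot several times in wild type and a reporter-matched knockout, comparing inhibitor-minus-vehicle counts across independent repeats. Start at 1.5 hours, a compromise that may still affect the knockout, or use one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration. Adopt an exposure that gives measurable wild-type accumulation with a comparatively negligible knockout change.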